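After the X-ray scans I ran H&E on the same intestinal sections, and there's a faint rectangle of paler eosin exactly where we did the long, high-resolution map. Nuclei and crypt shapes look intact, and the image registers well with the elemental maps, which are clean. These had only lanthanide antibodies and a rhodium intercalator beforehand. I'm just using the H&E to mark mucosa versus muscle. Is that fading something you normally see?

Yes, that's a familiar effect of a long X-ray dwell. A pale rectangle matching the scan is almost certainly mild radiation damage, which alters tissue proteins so they bind less eosin. The high-resolution map received the most dose, which is why it shows there. The antibodies and rhodium wouldn't produce that shape.

With intact nuclei and crypts, good registration and clean maps, your H&E is fine for marking mucosa versus muscle, and nothing needs repeating. As you annotate:

1. Draw boundaries by architecture, using the crypts and the orientation of muscle fibers, since the muscle may look less pink inside the rectangle.
2. If you use a color threshold or classifier, check that patch by eye so that pale muscle isn't labeled as submucosa.
3. Keep an image showing the rectangle, because it's a handy record of exactly where you scanned.

If you later need even staining for a figure or intensity measurements, use an adjacent unscanned section. A shorter dwell or coarser step would also reduce the fading, but I wouldn't give up map quality for it here.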